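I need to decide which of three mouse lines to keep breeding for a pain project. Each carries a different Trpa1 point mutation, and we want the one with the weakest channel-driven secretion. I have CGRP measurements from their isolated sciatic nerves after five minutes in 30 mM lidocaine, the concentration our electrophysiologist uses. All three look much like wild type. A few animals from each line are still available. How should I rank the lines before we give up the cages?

CGRP in these samples comes from two routes. At 10 mM lidocaine, release needs TRPA1 and TRPV1, and losing either removes over 90%. At 30 mM, wild-type release drops while a channel-independent route, partly fed by internal calcium stores, lets even knockouts look normal. Your present values therefore cannot rank the lines. Keep all three for now, and stimulate every remaining nerve once at 10 mM for five minutes, alongside wild-type controls. Subtract the preceding baseline, then rank the lines by their release relative to wild type, allowing for scatter.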